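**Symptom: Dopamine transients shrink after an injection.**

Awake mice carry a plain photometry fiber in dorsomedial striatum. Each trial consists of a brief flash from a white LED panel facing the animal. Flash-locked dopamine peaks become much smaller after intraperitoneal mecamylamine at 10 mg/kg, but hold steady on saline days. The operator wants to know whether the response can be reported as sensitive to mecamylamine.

**Assessment:** Yes, it can. Systemic dosing can mislead when dopamine is triggered by optogenetic activation of cortical terminals, a response that may persist until the antagonist is infused at the recording site. This panel acts through the animal's eyes, and visually evoked dopamine normally falls by more than half at this dose.

**Action:** Keep the existing fibers and injections. Express each post-injection peak as a percentage of its baseline, and compare drug with saline within animals. Report the effect as systemic, since an injection cannot show where the relevant receptors sit.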